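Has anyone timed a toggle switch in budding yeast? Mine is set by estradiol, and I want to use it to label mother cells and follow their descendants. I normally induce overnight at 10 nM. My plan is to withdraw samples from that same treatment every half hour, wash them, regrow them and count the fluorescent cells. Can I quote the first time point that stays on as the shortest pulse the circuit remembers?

Sampling over time at your overnight dose gives a minimum for that dose only, and it could be severalfold longer than the circuit needs. Stronger pulses may switch cells much sooner. The evidence comes from bacteria, so check in your yeast by crossing 10, 25, 50 and 100 nM with 15, 30 and 60 minutes, plus overnight. Wash twice, regrow for several doublings and score the fraction on. Keep raising the dose until it stops helping or slows growth. Quote the shortest adequate pulse with its concentration, switched fraction and time since washout.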